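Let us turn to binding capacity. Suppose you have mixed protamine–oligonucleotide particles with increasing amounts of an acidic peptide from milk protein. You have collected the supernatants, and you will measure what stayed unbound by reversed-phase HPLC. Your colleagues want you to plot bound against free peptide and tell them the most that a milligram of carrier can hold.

That plateau depends on subtracting large free concentrations, so calibration errors really hurt. Without protamine, concentrated standards can leave peptide behind for the next injection, and stronger elution may not help. Your calibration flattens, free peptide looks too high, and capacity looks too low. So, once the particles are removed, spike all supernatants and standards equally with protamine. Start at 75 µg/mL, although the evidence for that figure is slim. Before fitting anything, inject your top spiked standard and then protamine alone. You should see practically no peptide in that second run.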